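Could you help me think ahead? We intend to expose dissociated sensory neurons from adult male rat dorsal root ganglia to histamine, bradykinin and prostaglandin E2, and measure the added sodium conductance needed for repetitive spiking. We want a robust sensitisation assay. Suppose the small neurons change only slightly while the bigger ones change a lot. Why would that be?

That is the pattern to expect. The required conductance falls by a third or less in small neurons and by around half to two-thirds in medium–large ones. Small cells begin nearer repetitive spiking, and both classes finish at similar values. They may simply have less room to move, but that idea is untested, and the mediators could instead act more strongly on larger cell types. Your choice is the same either way. Record cells above 30 µm, determine the capacitance-normalised threshold at each condition's own rheobase, and analyse absolute drops, zeros included.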